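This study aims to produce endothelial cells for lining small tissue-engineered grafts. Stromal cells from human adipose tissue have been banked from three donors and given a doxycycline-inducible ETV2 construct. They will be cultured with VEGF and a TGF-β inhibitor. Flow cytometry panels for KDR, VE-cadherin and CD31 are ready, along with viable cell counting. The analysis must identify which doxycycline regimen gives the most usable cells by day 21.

We will treat exposure as a variable whose best value may lie anywhere in the range. ETV2 normally acts briefly, and in zebrafish muscle four inductions 12 hours apart eliminate the target reporter response that one produces. Simply choosing the longest treatment is therefore unsafe. Choosing one pulse is also unsafe, because cultured human cells can convert during days of continuous induction. The difference is unexplained, and direct evidence on short pulses in human cells is lacking.

1. Each donor's cells will be split among one, two and four daily six-hour pulses, continuous induction withdrawn at day three or day ten, and induction maintained to day 21. The main comparison is withdrawal at day ten against no withdrawal. We expect withdrawal to improve maturation in these cells.

2. All arms will share their passage, starting density and harvest days. A pilot varying the start of a single induction will fix the starting day. Uninduced cells and doxycycline-treated parental cells will serve as controls.

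3. We will measure ETV2 transcript and protein after washout, together with KDR onset. Pulses without clearance between them will be interpreted as sustained exposure.

4. On days 3, 10 and 21, we will score KDR as an early marker and CD31 with VE-cadherin as evidence of further conversion. KDR is a direct target, so it cannot establish identity alone.

5. The primary outcome will be viable double-positive cells on day 21 divided by cells plated, compared within each donor. Percentages alone could reward a regimen that kills many cells.

6. Where signal falls, we will use cell tracking, apoptosis staining and longer recovery to separate death, reversion and delay before considering more doxycycline.

7. We will select the highest-yielding regimen whose cells keep their markers and line a perfused channel.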